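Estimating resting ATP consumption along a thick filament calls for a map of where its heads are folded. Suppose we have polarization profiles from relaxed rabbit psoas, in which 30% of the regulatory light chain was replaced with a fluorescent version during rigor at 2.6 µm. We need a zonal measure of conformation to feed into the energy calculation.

Separate label density, ρ, from orientation first. Rigor exchange favors sites outside overlap, apparently because access outweighs cross-bridge strain, so P-zone brightness cannot count folded heads.

Each probe at axial angle θ contributes (3cos²θ − 1)/2, whose local mean is P2. Contributions add, giving ρ·P2. The microscope convolves (⊗) both this signal and total intensity with its point spread function (PSF). Dividing gives:

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Fit zonal ρ from total intensity, then fit P2 as your conformational input. Laboratories disagree about the bias, so check your fit against uniform labeling.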